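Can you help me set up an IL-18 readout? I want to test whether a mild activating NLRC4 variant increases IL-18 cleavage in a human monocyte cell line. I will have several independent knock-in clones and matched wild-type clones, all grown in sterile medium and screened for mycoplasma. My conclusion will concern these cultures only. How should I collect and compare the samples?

Baseline IL-18 in wild-type mouse intestine depends on resident microbes, and a mild NLRC4 mutant's excess can go undetected there until the animals are germ-free. Your sterile cultures have no microbiota, so matched wild-type clones are the right control.

Seed equal cell numbers, treat all clones identically, and collect supernatants and lysates at the same time. Measure mature IL-18 by immunoassay, normalize to cell number, and blot for precursor and cleaved forms. Repeat on separate days, and compare the genotypes directly with clones as your replicates.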